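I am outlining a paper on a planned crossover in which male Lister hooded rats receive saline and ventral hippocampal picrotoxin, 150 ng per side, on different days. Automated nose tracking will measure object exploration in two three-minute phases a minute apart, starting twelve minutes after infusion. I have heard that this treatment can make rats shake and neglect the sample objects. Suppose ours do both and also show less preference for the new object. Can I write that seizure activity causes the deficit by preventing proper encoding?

No, you can offer that only as one candidate. What you can state firmly is that this dose reduces sample exploration and can bring on wet dog shakes in most such rats, and full seizures in around one in ten, without aversive stress. The signs fall 5–30 minutes after infusion, so your session lies within that period. Seizure activity or brief sampling could weaken preference, yet disinhibition could also disturb recognition or the response to novelty directly. A crossover does not untangle these, since they would all occur on the drug day.

Put your effort into a saline-controlled pilot, especially as the picture changes from one lab to another. Have someone watch for shakes and convulsions for half an hour, because nose coordinates will not reliably identify them. Take sampling time, line crossings and preference from the tracker.

If signs or a sampling shortfall show up, try reducing the dose and giving both conditions equal sampling time. Repeat the observations, even at 100 ng. A deficit that survives with signs gone and with sampling and locomotion normal most likely reflects a real impairment. Losing the deficit would not prove your explanation, since you would also have weakened the disinhibition.

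For the crossover itself, tabulate signs after every infusion. You might exclude rats that convulse or spend under 5 seconds exploring in either phase, then ask whether milder signs predict the deficit among the rest. Analyse time at each object alongside (novel − familiar)/(novel + familiar). Any statement that nonconvulsive seizures were absent needs electrical recordings.

Avoid arguing that one minute is too short to involve the hippocampus. Dorsal muscimol at 500 ng per side impairs preference at that delay, so add it in counterbalanced order if the point matters to your paper.

For the outcome you suppose, write: "Ventral picrotoxin reduced novelty preference, accompanied by seizure-related signs and reduced sample exploration."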